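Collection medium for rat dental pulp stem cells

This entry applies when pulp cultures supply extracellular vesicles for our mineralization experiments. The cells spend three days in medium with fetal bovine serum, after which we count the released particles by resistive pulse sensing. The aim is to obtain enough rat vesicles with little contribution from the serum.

1. Choose polyethylene glycol (PEG) precipitation, because 100 kDa ultrafiltration strips most protein and can slow growth even at 10% serum.
2. Add 5 mL sterile 50% w/v PEG 6000 per 20 mL serum, and store overnight at 4°C to precipitate particles.
3. Spin at 1,500 × g for 30 minutes. Keep the supernatant, which retains roughly half the protein, and use it sterile-filtered at 5%.
4. Check three-day proliferation against dilution-matched 4% untreated serum, because evidence for this recipe is sparse and stalled cells can look viable.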